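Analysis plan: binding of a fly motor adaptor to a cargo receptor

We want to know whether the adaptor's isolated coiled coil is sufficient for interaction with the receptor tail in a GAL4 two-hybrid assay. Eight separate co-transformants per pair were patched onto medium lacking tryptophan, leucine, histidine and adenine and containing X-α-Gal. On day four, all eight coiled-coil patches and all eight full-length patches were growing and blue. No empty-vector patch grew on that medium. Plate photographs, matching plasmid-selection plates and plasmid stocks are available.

The standard analysis of a few colonies will be used. Larger samples are needed when a conclusion rests on absent or sporadic growth, because a real interaction can activate the reporters in only about 5–20% of co-transformants. Such cases call for 50–100 individually scored colonies per pair. Here every test colony responded, the controls were clean, and the claim is a positive one. Eight colonies are enough.

1. Confirm that every patch, including each control, grew on the plate lacking only tryptophan and leucine. A dead control would say nothing about background.

2. Check that the controls cover each bait with empty prey vector and each prey with empty bait vector, and that all plates were photographed on the same day.

3. Count a patch as positive when it both grows and turns blue. Tabulate positives over viable colonies for each pair, with the control counts alongside.

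4. Repeat the transformation independently, again taking eight separate colonies per pair and per control. Patch them lightly on the same two media and read them on day four.

5. Call the interaction if nearly all test colonies respond again and the controls stay clean. No expansion of the sample is planned, since more colonies would not change that call.

6. Report that the coiled coil is sufficient for interaction with the receptor tail in this assay, and show the test and control patches together.

The conclusion will be limited to sufficiency. These constructs do not test whether the coiled coil is necessary or whether another part of the adaptor also binds. Matching counts for the fragment and the full-length protein will not be described as equal affinity, because the proportion of responding colonies does not measure binding strength.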